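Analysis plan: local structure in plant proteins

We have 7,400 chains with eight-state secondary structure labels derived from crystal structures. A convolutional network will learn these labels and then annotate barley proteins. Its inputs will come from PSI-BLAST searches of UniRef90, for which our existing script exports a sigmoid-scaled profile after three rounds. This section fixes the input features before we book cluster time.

Successive search rounds admit increasingly distant relatives, whose local structure may differ from the query's. Using only round 3 can therefore cost a point or two of accuracy, and further rounds can cost more.

We will run `-num_iterations 2 -save_each_pssm -save_pssm_after_last_round`, export with `-out_ascii_pssm`, and concatenate both rounds' 20 log-odds columns with the one-hot sequence. Scores will stay raw, which may help slightly because sigmoids flatten strong values. Since findings vary between laboratories, we will check this input against our existing one on validation chains across several seeds.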